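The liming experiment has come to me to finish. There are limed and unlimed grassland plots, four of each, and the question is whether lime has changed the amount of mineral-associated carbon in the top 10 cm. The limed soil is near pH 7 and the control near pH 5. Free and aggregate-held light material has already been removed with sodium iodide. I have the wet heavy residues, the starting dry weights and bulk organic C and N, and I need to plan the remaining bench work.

My instinct is to rinse out the iodide, but these residues are loaded with sodium, and fresh water will mobilise their organic matter. Three rounds could strip around a tenth of the soil's carbon. Acidic soil may lose less, so even identical rinsing could hide or create a lime effect. The evidence on pH is slim, and I could test it by measuring carbon in washings from spare portions.

The real samples will stay unwashed. That means the reagent goes into the analyser too, so I will check the NaI for C and N and ask the operator about halogen traps.

I will pipette off the liquid, dry each residue in a tared dish at 50 °C until its weight settles, weigh it, grind all of it and keep it desiccated. Leftover lime calls for acid fumigation of weighed subsamples, in the hood because of iodine.

Each pool equals measured concentration times salt-inclusive residue mass, divided by starting dry weight. Light plus heavy pools should account for roughly nine tenths or more of bulk carbon.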